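A mycologist might reasonably assume that any spore outside a host cell will take up a fungal wall dye, so dim spores must be inside. However, airway cells make external spores stain poorly too, probably by halting germination. Uptake is overestimated because the experiment changes how well its subjects stain.

Exercise.

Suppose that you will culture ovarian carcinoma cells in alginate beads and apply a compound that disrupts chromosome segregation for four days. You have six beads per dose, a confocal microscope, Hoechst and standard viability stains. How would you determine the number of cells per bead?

Solution. The treatment acts on the very structure normally used for counting, and altered structures may not stain as controls do. A cell with an unstained nucleus would be called gone, much as a dim spore is called internal, exaggerating cell loss. Scattered nuclear fragments would bias the count upward.

The FOXM1 inhibitor FDI-6, at high concentration, can leave about half of renal carcinoma cells without Hoechst-visible nuclei, and dead-cell dye may not expose them. Its mechanism is unknown, so your compound is only under suspicion. Count bodies stained with calcein-AM (2 µM, 30 minutes), plus ethidium-positive cells, and report how many have fragmented or undetectable nuclei. Switch to counting nuclei only if nearly every body contains exactly one under all treatments.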